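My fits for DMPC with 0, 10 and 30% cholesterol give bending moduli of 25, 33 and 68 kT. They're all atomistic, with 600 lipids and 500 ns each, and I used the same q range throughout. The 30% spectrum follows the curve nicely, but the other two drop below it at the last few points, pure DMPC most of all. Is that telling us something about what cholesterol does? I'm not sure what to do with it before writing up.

Possibly, but first suspect that your fitting range extends too far for the softer membranes. Cholesterol suppresses tilt and protrusions, so the valid range can vary with composition.

The direction matters, though. Those motions put points above a pure q⁻⁴ curve. Points below it suggest grid smoothing or, if your model includes tilt, an overestimated tilt term. Smoothing and tilt can also cancel, making a fit look deceptively good. If you fit the cross-spectrum between leaflets, it also drops where they stop undulating together. Cholesterol may push this to higher q, though that is uncertain for atomistic DMPC.

Plot q⁴S(q), repeat with a finer grid or direct Fourier sum, and refit without the last few points, taking errors from 100 ns blocks. For a cross-spectrum, also check whether its ratio to the mean-surface spectrum falls later with cholesterol. If the moduli hold within error, report the stiffening, which is plausible in size, without interpreting the drop on its own. If they shift, use the low-q plateau or cross-check with lipid orientation spectra.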